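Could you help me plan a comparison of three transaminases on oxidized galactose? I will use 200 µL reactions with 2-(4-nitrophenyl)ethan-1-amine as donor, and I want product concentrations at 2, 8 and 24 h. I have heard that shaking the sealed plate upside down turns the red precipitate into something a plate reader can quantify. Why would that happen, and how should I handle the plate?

Inverted shaking collects the precipitate on the clear adhesive seal as a transparent layer. That layer is probably what makes the reading quantitative, though the explanation isn't settled. Absorbance at 440 nm is about linear from 0.1 to 1.0 mM product.

Include blanks and pyruvate standards spanning that range, reacted to completion over 24 h. Shake film side down at 37 °C and 600 rpm. Resuspending and resealing would throw away the deposited signal, so at each of your three times, turn the plate upright, read through the original film, and invert it to continue.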